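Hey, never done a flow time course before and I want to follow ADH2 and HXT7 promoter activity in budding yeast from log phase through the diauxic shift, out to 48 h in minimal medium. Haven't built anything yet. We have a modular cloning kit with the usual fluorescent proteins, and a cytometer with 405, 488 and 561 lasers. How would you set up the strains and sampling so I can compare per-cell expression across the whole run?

I'd build one strain per promoter, each driving mScarlet-I, and read samples live. Once glucose runs out, some cells can acidify, which dims mNeonGreen and mimics a low-expressing population, while mScarlet-I stays bright.

1. Integrate single-copy reporters at the same locus with the same terminator, ideally in a prototroph so supplements can't run out. Keep three clones each, plus untagged and constitutive mScarlet-I controls.
2. Use YNB with 2% glucose, buffered to pH 6. Keep precultures in log phase overnight to dilute out old reporter, then start at OD600 0.1 in flasks one-fifth full.
3. Run a growth curve first to locate the shift. Sample every 2 h in log phase, hourly around glucose exhaustion, then at 24, 36 and 48 h, recording OD and glucose. Starting cultures 12 h apart saves your night.
4. To read samples together, or use mNeonGreen or Venus, fix for 15 minutes in 2% formaldehyde, wash, and refrigerate in PBS at pH 7.4, so changing cytosolic pH doesn't affect brightness. Check signal retention against live log-phase cells once.
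5. Collect 20,000 singlets using the 561 laser, with settings that keep your brightest sample on scale. Subtract time-matched autofluorescence and report medians with and without size correction (red height divided by forward scatter height in unbudded cells). Check that constitutive red tracks scatter and gives one corrected peak at each time.

I wouldn't divide by a constitutive color, because even TEF1 and TDH3 change through the shift, and a green reference makes acidic cells read falsely high. Expect HXT7 to rise as glucose runs low and ADH2 once it's gone. Stable reporters linger, so use RT-qPCR if you need shutoff timing.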